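Free cysteines on the enzyme SOD1 can become oxidised when its copper and zinc are put back. Metal content and activity look normal, yet the protein may no longer aggregate, possibly because of that oxidation. The bound metals then receive too much credit for protecting it.

Likewise, hydrochloric acid intended to unmask one group on a very electron-rich aromatic ring can also remove a bromine or exchange it for chlorine, probably by reversing the bromination. The chemist obtains three compounds while expecting one.

Each treatment reaches a second, susceptible part of the molecule.

Exercise:

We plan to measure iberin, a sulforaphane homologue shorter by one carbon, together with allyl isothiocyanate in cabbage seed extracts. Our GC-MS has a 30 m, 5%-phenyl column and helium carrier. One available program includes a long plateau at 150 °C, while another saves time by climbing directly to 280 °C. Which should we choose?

Solution: Separation is also a treatment, and its energy may break a weak link. Column heat stands in for the metals or acid, and iberin's sulfoxide for the cysteine or bromine. Iberin could read low, while its expected breakdown product, allyl isothiocyanate, would look native to cabbage.

Sulforaphane is known to decompose within hot columns and to survive elution at 150 °C. For iberin, that is grounds for suspicion and a test. Choose the plateau, starting with 14 minutes and extending it until iberin elutes. Begin with a 225 °C inlet, a 20:1 split and a hot transfer line. Inject pure iberin in full scan and search beyond the product's normal peak. A broad hump with its spectrum just before iberin would indicate column breakdown, in which case lower the plateau further.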